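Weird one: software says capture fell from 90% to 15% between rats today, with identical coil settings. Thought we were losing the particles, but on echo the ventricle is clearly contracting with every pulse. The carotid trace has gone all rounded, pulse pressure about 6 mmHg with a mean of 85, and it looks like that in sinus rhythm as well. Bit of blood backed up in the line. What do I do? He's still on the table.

Your arterial line is almost certainly overdamped, most likely from a small clot at the tip. The trace is rounded in sinus rhythm too and echo shows capture, so the software is missing flattened beats. Leave the coil settings and particle dose alone.

Pause pacing and check the line from cannula to transducer. Backed-up blood suggests a leak or lost flush pressure, so tighten the connections, check the stopcocks, straighten any kinks and, if you use a pressure bag, bring it to 300 mmHg. With the stopcock closed to the rat, flush any bubbles out of the transducer and tubing.

Then aspirate gently until blood comes freely, about 0.1 to 0.2 mL, and discard it. Flush slowly with about 0.2 mL of heparinised saline at around 10 U/mL. If it won't aspirate, don't force a flush, because you could send clot to the brain. The tip may be against the vessel wall, so rotate it or ease it back a millimetre with the ties secure, and try again.

You should get a sharp upstroke back, with a pulse pressure near this morning's, typically 25 to 45 mmHg. Repeat a short pacing run and check that the software agrees with echo.

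If it hasn't cleared in five minutes or so, replace the cannula with the artery clamped on the heart side, or use a femoral artery. Alternatively, finish with M-mode recordings, ideally with the stimulus marker on the ECG channel. Change the pacing rate slightly to confirm that the ventricle follows. A mean of 85 is reassuring, but a blocked line can mislead, so check his colour, breathing, temperature and anaesthetic depth as you work.

Save the echo clips and note when the damping began, so that stretch is marked as unreliable pressure data rather than lost capture. A small flush every 10 to 15 minutes should help keep the line open.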